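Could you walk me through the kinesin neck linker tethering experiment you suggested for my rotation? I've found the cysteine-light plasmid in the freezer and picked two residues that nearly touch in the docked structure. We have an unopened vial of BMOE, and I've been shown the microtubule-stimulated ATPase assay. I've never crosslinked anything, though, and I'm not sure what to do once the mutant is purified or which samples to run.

You'll reduce the cysteines, remove the reductant, add BMOE, then compare ATPase rates with mock-treated protein. Check first that your construct is monomeric, since dimers can also link between heads.

1. Treat the protein with 2 mM fresh DTT for 30 minutes on ice. Cysteines that nearly touch can form a disulfide that may survive this, blocking BMOE and tethering your control. Check by blocking a sample with excess N-ethylmaleimide and looking for a shifted band on a nonreducing gel. If it's linked, try 100 mM DTT at pH 8 for 30 minutes at room temperature.
2. Desalt twice into 25 mM HEPES at pH 7.0, 100 mM KCl, 2 mM magnesium chloride and 50 µM ADP. Leftover DTT consumes BMOE, so be thorough and continue immediately.
3. Warm the vial before opening and make a fresh 10 mM stock in dry DMSO, diluting further as needed.
4. Run a pilot with 5 µM kinesin and 5, 10 and 25 µM BMOE at room temperature, sampling at 10, 30 and 60 minutes. Keep DMSO below 2% and quench with 10 mM DTT.
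5. Run reducing SDS-PAGE. An internal link usually shifts the monomer band, while a doubled mass means you should dilute the protein. If nothing shifts, ask for mass spectrometry of a digest.
6. Scale up the best condition, ideally over 80% linked, then desalt and remeasure the concentration.

Assay the double mutant and cysteine-light parent, each with BMOE and with DMSO alone. Add freshly reduced and desalted double mutant treated with N-ethylmaleimide, which modifies the cysteines without tethering them. Measure basal ATPase and a microtubule titration, roughly 0.1 to 20 µM, for each. Test the untreated mutant first, since a dead motor won't tell you anything. If it or the DMSO control is slow, though, it may just have oxidized. Titrate DTT from 0 to 150 mM alongside the parent and the BMOE sample, whose link resists DTT. If activity returns, use the lowest fully effective concentration in every assay.

If the neck linker must undock during the cycle, expect stimulated activity to fall specifically in the tethered sample. Compare the remainder with the unlinked fraction, because 20% unlinked motor could explain 20% activity. Microtubule pelleting will show whether binding was lost instead.

If linking is poor, try it with microtubules and AMP-PNP to favor docking, removing both before the assay. Your residues may also be too close for BMOE's 8 Å span, in which case try a direct disulfide using copper phenanthroline.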